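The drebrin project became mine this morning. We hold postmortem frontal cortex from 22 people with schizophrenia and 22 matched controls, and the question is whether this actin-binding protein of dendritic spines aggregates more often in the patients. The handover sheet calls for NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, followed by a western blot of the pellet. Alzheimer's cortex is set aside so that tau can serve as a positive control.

I should judge aggregation from a harsher pellet, one I have shown to lack detectable actin while retaining aggregated tau. The listed washes would leave actin, probably with functional drebrin attached. Patients who had lost that pool could give weaker bands despite having more aggregates, and the tau control would still look fine.

I will pilot Triton, sucrose, overnight salt with DNase, and 0.5% sarkosyl, tuning them until both checks pass. I don't know that drebrin will show such a reversal, so I will blot both pellets beside each brain's homogenate.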